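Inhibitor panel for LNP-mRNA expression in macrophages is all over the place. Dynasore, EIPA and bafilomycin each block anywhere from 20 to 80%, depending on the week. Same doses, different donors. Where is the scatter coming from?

My best bet is variation in macrophage state, amplified by an expression readout that combines uptake, escape and translation. However, if each week uses a new donor, you can't yet distinguish donor effects from run effects.

These are the sources I'd check, in order:

- Macrophage differentiation and density change macropinocytosis and lipoprotein receptor levels. Fix the M-CSF lot and culture duration, and replate at a counted density the day before.
- Serum changes both the entry route and drug potency. ApoE promotes receptor-mediated uptake of many LNPs, while serum proteins bind dynasore. Use one lot, or a short serum-free pulse with about 1 µg/ml ApoE3.
- The LNP dose may saturate some donors and mask inhibition. Run three doses spanning tenfold and compare within the linear range. Use one batch, checking size and encapsulation as it ages.
- Long drug exposures affect viability and translation, especially with EIPA. Try a 30 minute pretreatment and a two-hour LNP pulse, then read at four to six hours. Keep bafilomycin present during the chase, and use single-use drug aliquots.

The quickest test is to thaw monocytes from three donors, differentiate and assay them side by side, then repeat with the same donors another week. If each donor keeps its pattern, the scatter is biological. If they move together, look at reagents and handling.

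In that experiment, use DiD-labelled LNPs to measure uptake and expression together in live cells. Bafilomycin should mainly reduce expression, whereas a true entry block should also reduce DiD. Check dynasore with transferrin and EIPA with 70 kDa dextran, and use electroporated mRNA to expose effects on translation.

Before starting, plot your existing percent inhibition against each run's raw DMSO signal. Weak inhibition in the brightest runs suggests saturation, while scatter in the dimmest suggests background noise. If donor differences hold up, use six or more donors, analyse paired log-transformed values, and confirm the route by knockdown.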